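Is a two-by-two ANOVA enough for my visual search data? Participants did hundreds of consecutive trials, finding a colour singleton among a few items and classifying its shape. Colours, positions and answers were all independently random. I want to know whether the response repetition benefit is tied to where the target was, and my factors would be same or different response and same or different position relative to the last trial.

Each reaction time reflects traces left by several earlier trials. The newest may act only locally while older ones help elsewhere, so your ANOVA could exaggerate specificity.

Model about eight lags together, with response-by-position interactions and colour repetition. Before claiming specificity, exclude a meaningful different-position benefit both one trial back and over older lags selected in advance. Also use AIC to compare decaying-history models in which priming transfers fully, never transfers, or falls off as exp(−distance/σ). The delayed effect is not well established, so let your confidence intervals show its size.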